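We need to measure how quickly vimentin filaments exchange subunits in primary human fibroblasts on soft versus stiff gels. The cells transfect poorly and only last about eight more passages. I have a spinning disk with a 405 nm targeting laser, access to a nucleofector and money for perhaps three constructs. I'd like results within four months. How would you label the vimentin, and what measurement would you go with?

I'd put mEos3.2 on vimentin, deliver it by lentivirus and measure loss of red signal after local photoconversion. Your 405 nm laser suits this, provided you have 488 and 561 nm imaging, and following marked filaments helps separate exchange from transport, which FRAP confounds.

Make N-terminal and C-terminal fusions with flexible linkers and a modest promoter such as PGK, keeping the third construct in reserve. Transduce your earliest passage to about 30% positive, skip cloning and freeze aliquots. Choose the fusion that best matches vimentin staining in untransduced cells, and image dim cells. A tag that disturbs assembly could also change the exchange rate, so check by western that the fusion splits between soluble and insoluble fractions like endogenous vimentin. If it is much more soluble, try the other fusion or a longer linker. If lentivirus isn't available, nucleofect mRNA and wait about 48 hours for incorporation.

Plate for 24 hours on thin polyacrylamide gels of roughly 1 and 30 kPa with matched collagen coating. Convert a patch 3 to 5 µm wide, then take small stacks every 15 to 30 minutes for eight hours, ideally with a water or silicone objective. Exchange takes hours, so extend a pilot to 24 hours. Use fixed, converted cells to correct for bleaching.

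Measure red intensity per unit length on trackable filaments, along with total cellular red. Transport moves discrete bright segments, whereas exchange dims them and spreads faint red along other filaments. If soft gels leave the network too compact to track, report the result as turnover and compare soluble fractions by western.

Allow six weeks for constructs and virus, three for pilots and six for three independent runs of about 15 cells per stiffness. Practise the gels while you're cloning.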